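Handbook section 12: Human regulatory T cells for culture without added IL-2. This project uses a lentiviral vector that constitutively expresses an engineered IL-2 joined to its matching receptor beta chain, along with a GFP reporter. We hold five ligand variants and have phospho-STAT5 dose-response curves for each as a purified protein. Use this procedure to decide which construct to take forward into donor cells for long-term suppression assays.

A soluble dose-response curve does not tell you how long a receptor will remain available once its ligand is permanently attached. A potent ligand can leave cells nearly starved while a weak one sustains them. Early binding followed by receptor degradation is a possible, untested explanation.

1. Build an affinity series, including selective variants that look too weak to use. This matters most, because shortlisting by EC50 may discard the winner. Provisionally expect a weak variant to lead.

2. Cross every ligand with several linkers spanning the modeled distance between termini, such as 15–26 residues for about 41 Å. Include glycine-serine and CD25-derived types, because ligands differ in which they need.

3. Withdraw cytokine and measure phospho-STAT5 when expression first appears, roughly 15–18 hours after transduction, and around day three. Include starved and fed controls to define failure and full support.

4. Read GFP-negative cells in the same wells, since a tethered ligand that recognizes native receptors can activate neighbors.

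5. Rank constructs by the GFP-positive fraction on day five of withdrawal divided by that on day one. Confirm enrichment with Bcl-2 and dye dilution, because one positive signaling measurement does not establish survival or growth.

6. Diagnose failures before raising affinity. An early peak that fades, with SOCS2 and CISH induced, suggests feedback. Low signal throughout, with transgene RNA present and those genes uninduced, suggests an upstream block. Compare surface and total fusion protein, since GFP does not report receptor abundance.

7. Confirm that the winner still responds to native IL-2 and other common gamma-chain cytokines. Restrict expression to regulatory cells, because the fusion can make autoreactive conventional T cells more damaging. FOXP3 knock-in is one option to validate.

The evidence for reversed ranking is narrow and comes from mouse cells. Weaker is not always better, so let the human screen decide.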